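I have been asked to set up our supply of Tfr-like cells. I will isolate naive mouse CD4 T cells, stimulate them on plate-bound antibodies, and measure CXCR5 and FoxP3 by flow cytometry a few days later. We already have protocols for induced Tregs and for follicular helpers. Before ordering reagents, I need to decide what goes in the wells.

My instinct is to merge the two protocols, but their supplements cost me a marker apiece. IL-2 from the Treg recipe holds CXCR5 down, and the helper recipe's IL-6 plus IL-21 all but eliminates FoxP3. TGF-β can drive both markers provided it is there from the start. With it, I can expect around four cells in ten to be double-positive on day 3.5, gated against a well lacking TGF-β. I will seed into 5 ng/mL TGF-β with anti-IFN-γ and anti-IL-4, and leave every other cytokine in the freezer.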